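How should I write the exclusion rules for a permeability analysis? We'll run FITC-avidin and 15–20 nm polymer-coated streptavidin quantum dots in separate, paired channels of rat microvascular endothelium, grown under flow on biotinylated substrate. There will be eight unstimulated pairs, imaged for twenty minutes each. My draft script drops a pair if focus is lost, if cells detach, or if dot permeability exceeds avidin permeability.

**Best answer:** Spectral bleed-through would be most people's first concern, but your tracers are in separate channels.

Look instead at the last rule, which turns an expected size order into a test of validity. Large things lag behind small ones when both pass through the same filter. If they take different paths, a reversed order may be normal, and excluding it selects for abnormal samples.

That is the position here. Avidin goes between cells, while these dots appear to go through them, using much more of the surface. Their coating may explain this, though nobody has established it. Expect an apparent dot permeability around four times avidin's in an undamaged monolayer. Your script could reject all eight pairs, and any survivors might be those whose avidin channel leaks.

Delete that rule, since size predicts the order only for tracers on a shared route. Keep the focus and detachment criteria, and analyse the two tracers as separate outcomes. If you want a check on size selectivity, add 300 kDa phycoerythrin-NeutrAvidin, which should give about a third of avidin's permeability. Have the script overlay deposits on cell outlines and nuclei, and treat diffuse dot signal with dark nuclei as expected. Report the dot values as apparent until cell removal or a biotin-free control confirms that they reached the substrate.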